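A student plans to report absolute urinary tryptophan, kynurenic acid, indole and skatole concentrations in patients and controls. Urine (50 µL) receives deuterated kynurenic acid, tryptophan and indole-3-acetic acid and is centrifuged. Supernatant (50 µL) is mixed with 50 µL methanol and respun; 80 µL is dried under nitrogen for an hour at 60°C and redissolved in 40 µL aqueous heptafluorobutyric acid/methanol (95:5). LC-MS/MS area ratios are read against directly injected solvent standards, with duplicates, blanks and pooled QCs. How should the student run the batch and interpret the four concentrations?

An internal standard corrects preparation losses only if it is lost in the same proportion as the analyte. Tryptophan, kynurenic acid and indole-3-acetic acid are essentially nonvolatile. Indole and skatole are small, neutral and appreciably volatile, so an hour under nitrogen at 60°C will remove a substantial, variable share, especially once the solvent has gone. Deuterated indole-3-acetic acid stays behind, and the directly injected calibrants never undergo the loss.

Tryptophan and kynurenic acid can therefore be reported as absolute concentrations, since each has its own labelled standard. Indole and skatole will be underestimated, possibly to below detection. Agreement among duplicates or pooled QCs cannot reveal a shared loss, and variable drying also weakens group comparisons.

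Before running the batch, the student should add deuterated indole and skatole to the urine and omit drying, injecting diluted supernatant instead. After confirming sensitivity and recovery in spiked urine, the student should randomise patients and controls, intersperse blanks and QCs, and report creatinine-normalised values too. Without that change, only two concentrations are reportable.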